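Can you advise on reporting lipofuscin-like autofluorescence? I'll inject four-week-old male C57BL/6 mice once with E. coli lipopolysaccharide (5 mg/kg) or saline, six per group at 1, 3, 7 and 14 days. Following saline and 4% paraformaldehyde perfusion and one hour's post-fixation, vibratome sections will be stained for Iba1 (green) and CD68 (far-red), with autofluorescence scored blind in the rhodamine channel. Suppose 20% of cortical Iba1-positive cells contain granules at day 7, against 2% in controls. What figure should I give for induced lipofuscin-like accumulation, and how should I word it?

The rhodamine channel responds to anything that absorbs green light and emits orange-red, so the score identifies fluorescent granules without establishing their chemistry. The question is whether something else could make one in five Iba1-positive cells appear to contain them.

Blood-derived material is one candidate. This dose of lipopolysaccharide can disturb vessels, perfusion will not remove extravasated red cells, and fixed red cells and haem breakdown products can fluoresce. However, with roughly 5,000–10,000 microglia per cubic millimetre, the excess represents about 1,000–2,000 cells in that volume. If each bleed loaded a few tens of cells, dozens of bleeds per cubic millimetre would be needed, far more than the sparse lesions likely after one injection in young mice. If blood were the whole explanation, positive cells should gather around vessels or in patches, often with red-cell-sized inclusions. Small granules in dispersed, ramified cells would argue against it, and the planned images can show this.

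Bleed-through is another candidate, because activation brightens both Iba1 and CD68 staining. Iba1 leakage would follow the whole cell outline, while a far-red CD68 label should contribute little through a suitable rhodamine bandpass filter. Neither is likely to explain the effect, and granules persisting in an unstained section would settle it. Overlap with CD68 supports a lysosomal location, although it cannot identify where the contents came from.

The figure to give is an increase of 18 percentage points over time-matched controls, with a confidence interval calculated across mice. The tenfold ratio is less stable because its denominator is small. Suitable wording would be: “Seven days after lipopolysaccharide, 20% of cortical Iba1-positive cells contained lipofuscin-like autofluorescent granules, compared with 2% after saline, an increase of 18 percentage points (six mice per group).” This describes the proportion of granule-bearing cells, and “lipofuscin-like” appropriately leaves their composition open.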